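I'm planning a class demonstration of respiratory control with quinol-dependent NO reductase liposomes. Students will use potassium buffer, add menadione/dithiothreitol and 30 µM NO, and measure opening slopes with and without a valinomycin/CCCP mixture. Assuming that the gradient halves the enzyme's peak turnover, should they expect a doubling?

That prediction relies on your mixture doing only its nominal job. Compounds that reach a neighbouring process deliver the combined result of both actions. Mirin, used to stop the degradation of reversed DNA replication forks, possibly encourages their formation too, so counting recovered forks can mislead.

Your neighbouring process is catalysis, and here the error runs downward. Valinomycin can inhibit this reductase directly. If yours is susceptible, the doubling could shrink to about 1.4-fold, and students would infer poor coupling.

Before class, compare each ionophore with solvent on detergent-solubilised enzyme. Hand out only a protonophore that doesn't slow it, trying CCCP at 10 µM. Have everyone measure both slopes at 8 µM NO, because substrate inhibition at 30 µM can eat further into the uncoupled rate.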